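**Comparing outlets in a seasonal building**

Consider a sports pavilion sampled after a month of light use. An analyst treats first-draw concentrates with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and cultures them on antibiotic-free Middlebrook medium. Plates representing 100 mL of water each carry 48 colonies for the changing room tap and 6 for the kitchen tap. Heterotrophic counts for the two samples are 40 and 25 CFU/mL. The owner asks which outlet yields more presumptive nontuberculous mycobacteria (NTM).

The standard calculation is appropriate. Divide the number of colonies by the volume of original sample, in liters. The changing room gives 48 ÷ 0.1 = 480 presumptive CFU/L, and the kitchen gives 6 ÷ 0.1 = 60.

This reading becomes unsafe when water carries a large general bacterial population, typically thousands of heterotrophic CFU/mL. Enough competitors can then outlast CPC to form most of the colonies, and outlets cannot be compared until each count has been multiplied by its confirmed NTM proportion. A quiet building may bring that possibility to mind, but reduced use does not always produce such a population.

At the pavilion, both samples contain only tens of heterotrophic CFU/mL. Although no exact boundary has been established, these are clearly low backgrounds, where most colonies can be expected to be mycobacteria and adjustment is unlikely to erase an eightfold difference. The analyst therefore reports the changing room as the higher outlet, retains the customary word "presumptive," and follows the laboratory's normal confirmation practice without extra media or repeat sampling.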